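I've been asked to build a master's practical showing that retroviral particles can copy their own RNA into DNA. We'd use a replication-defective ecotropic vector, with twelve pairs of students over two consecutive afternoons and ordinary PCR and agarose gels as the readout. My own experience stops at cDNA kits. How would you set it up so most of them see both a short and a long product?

I'd run the reaction overnight, using concentrated particles from a stable producer line to avoid plasmid carryover.

1. Beforehand, confirm biosafety approval, then DNase-treat, wash and aliquot one batch. Rehearse with it, testing 0.01 to 0.04% Triton X-100.
2. On day one, incubate particles at 37°C in 25 mM Tris pH 7.4, 75 mM NaCl, 3.3 mM magnesium chloride, 5 mM DTT, 60 µM each dNTP, 6.7 mM neutralized ATP, 40 µM inositol hexakisphosphate (IP6, which stabilizes cores) and your best Triton concentration. In this mix, long DNA needs both IP6 and ATP (separate from dATP). Each pair includes a no-dNTP control.
3. On day two, heat at 95°C for ten minutes, dilute tenfold and run about 30 PCR cycles, followed by a 2% gel.

Detect short DNA with R/U5 primers and long DNA with LTR/packaging-region primers, keeping both amplicons under 500 bp for reliability. If long DNA is faint in rehearsal, try 1 mM each dNTP with 5 mM magnesium at pH 8.3. Save rehearsal DNA for pairs whose reactions fail.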